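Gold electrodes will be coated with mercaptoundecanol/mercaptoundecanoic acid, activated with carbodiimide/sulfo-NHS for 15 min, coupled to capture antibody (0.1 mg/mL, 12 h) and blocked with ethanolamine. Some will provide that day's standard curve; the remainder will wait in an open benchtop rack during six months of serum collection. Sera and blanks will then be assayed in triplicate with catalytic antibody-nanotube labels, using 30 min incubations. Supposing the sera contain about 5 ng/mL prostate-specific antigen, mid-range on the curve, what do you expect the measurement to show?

The detail that stands out is the six months in an open rack, combined with a standard curve made on the day of preparation. The calculation assumes that the stored electrodes will capture antigen as well as fresh ones did.

Could they age enough to matter? A few weeks sealed and refrigerated would often cost only a modest part of the response, but these conditions are much harsher. Ozone and other oxidants in room air convert gold-bound thiolates to weakly bound sulfinates and sulfonates over days to weeks. These can wash off during the assay, taking the attached antibody with them, so the covalent coupling offers no protection. Meanwhile, antibody dried without a stabiliser and exposed to changing humidity tends to unfold and lose binding activity. Both processes reduce capture, and neither will have affected the standards.

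I therefore expect the sera to read well below 5 ng/mL, possibly close to the blanks, although the exact loss cannot be predicted. A damaged monolayer may also admit more mediator and adsorb more serum protein or nanotube label, making the background higher and more erratic. Blank subtraction cannot restore lost sensitivity, and triplicates may agree while all being wrong. Since 5 ng/mL is only just above the commonly used 4 ng/mL threshold, even a loss of a little over 20% would change how a sample is classified.

The practical fix is to store the sera instead. Freeze them in aliquots, ideally at −80°C, prepare electrodes when collection is complete, and run standards, blanks and a known serum control alongside the samples on that batch. If electrodes must be made ahead, keep them sealed and cold with a stabiliser, verify their response, and calibrate with electrodes of the same age. Concentrations obtained from the rack-stored electrodes against the original curve should not be reported.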